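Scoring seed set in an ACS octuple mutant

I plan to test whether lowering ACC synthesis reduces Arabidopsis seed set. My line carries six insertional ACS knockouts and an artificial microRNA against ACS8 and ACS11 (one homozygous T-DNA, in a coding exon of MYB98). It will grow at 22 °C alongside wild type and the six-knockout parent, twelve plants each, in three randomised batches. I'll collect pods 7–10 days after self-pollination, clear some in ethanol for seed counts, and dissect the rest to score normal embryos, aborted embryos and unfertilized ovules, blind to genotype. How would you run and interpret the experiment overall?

The T-DNA is meant only to carry the artificial microRNA, but it also interrupts a coding exon of MYB98. Synergid cells need this transcription factor to form a normal filiform apparatus and express pollen tube attractants, including the LURE peptides. Its loss leaves most ovules unfertilized, and in a homozygote every embryo sac is affected. That is ample to explain a large fall in seed set. Off-target silencing is also possible, but is speculative by comparison.

Neither wild type nor the six-knockout parent carries this insertion, so neither separates its effect from lower ACC. Dissection will not help either, since both explanations can produce unfertilized ovules.

The line will very likely show reduced seed set and many unfertilized ovules whether or not ACC matters, so the result cannot be attributed to ACC. Instead, use two or three independent microRNA lines in the six-knockout background, with mapped insertions outside genes, and confirm reduced ACS8, ACS11 and ACC in pistils. Alternatively, complement the present line with genomic MYB98 and score the defect that remains. The planned growth and scoring can then stand, with reciprocal crosses to identify the affected parent and ACC supplementation to test for rescue.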